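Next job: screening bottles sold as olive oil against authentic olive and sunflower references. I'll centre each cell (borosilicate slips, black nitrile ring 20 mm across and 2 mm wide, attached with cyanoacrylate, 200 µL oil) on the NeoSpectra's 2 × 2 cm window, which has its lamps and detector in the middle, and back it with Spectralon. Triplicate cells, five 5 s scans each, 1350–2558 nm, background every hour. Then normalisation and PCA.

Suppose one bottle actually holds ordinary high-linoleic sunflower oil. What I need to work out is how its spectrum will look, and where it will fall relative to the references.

The bottle should look like the sunflower references. Compared with olive oil, its extra cis double bonds will strengthen absorption around 2140–2180 nm and shift the C–H peak near 1725 nm to slightly shorter wavelengths.

Could the ring or glue blur that difference? They would need to contribute appreciable light that varied between cells. But the ring leaves a 16 mm opening over the central optics, with the glue out at the rim. Black rubber also returns very little light, and every cell is built alike, so any contribution is small and shared.

The expectation holds: in PCA, all three replicates should fall with the sunflower references, clearly apart from olive.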